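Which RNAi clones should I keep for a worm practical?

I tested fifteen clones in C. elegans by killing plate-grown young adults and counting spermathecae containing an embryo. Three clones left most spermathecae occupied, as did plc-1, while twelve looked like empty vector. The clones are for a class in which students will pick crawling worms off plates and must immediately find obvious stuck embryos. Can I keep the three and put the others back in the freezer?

Yes, your counts are enough for that decision.

A normal count becomes misleading when someone uses it to conclude that a gene has no role in spermathecal contraction. Some knockdowns look ordinary straight off the plate but fail most transits once the worm is immobilized, possibly because crawling helps push embryos through. That explanation is untested, but anyone seeking every regulator should film immobilized worms before rejecting a gene.

Your students, however, need strong trapping in animals that have just been crawling, which is exactly what you measured. A defect that appeared only under immobilization would be useless to them, so movies would not change your selection.

I would finish the job this way.

1. Check the controls for each batch. Empty vector should leave most spermathecae empty, and plc-1 should fill nearly all of them. Repeat any batch in which plc-1 was weak.
2. For each clone, divide occupied spermathecae by the number scored, and compare the result with empty vector animals of the same age. Note any embryo fragments, since students will ask about them.
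3. Rank the three hits by the size of the difference. You want a phenotype that a beginner can see in a handful of worms.
4. Repeat those three on fresh plates, using the feeding schedule, temperature, and microscopes planned for the class. Keep the ones that remain obvious.
5. Freeze the other twelve, and record them as showing no strong trapping in plate-grown animals under your RNAi conditions.

Give each bench both controls along with the chosen clones. In the handout, call the measurement occupancy, because an embryo seen inside the spermatheca may have been passing through slowly and need not have been stuck for good.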